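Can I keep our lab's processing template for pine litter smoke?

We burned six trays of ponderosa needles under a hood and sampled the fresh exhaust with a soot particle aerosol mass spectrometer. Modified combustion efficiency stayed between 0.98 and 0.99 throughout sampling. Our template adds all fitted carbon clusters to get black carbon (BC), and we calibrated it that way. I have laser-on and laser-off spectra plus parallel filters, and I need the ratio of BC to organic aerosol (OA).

Keep your template and sum all the clusters as usual.

That sum becomes misleading in smoke from smoldering fuel, with a combustion efficiency around 0.8. Those particles are overwhelmingly organic, and the laser appears to char some of that material, producing C₅⁺ and larger ions that can swamp the true soot signal. In that situation you would count only C₁⁺–C₄⁺. Your efficiency never fell below 0.98, so you sampled flaming combustion, for which the full sum works reasonably well.

1. Fit the clusters through C₂₅⁺ at high resolution. As with any biomass smoke, keep C₂H₄O₂⁺ apart from C₅⁺ at m/z 60.

2. Make the routine correction for organic fragments at m/z 12 by multiplying your measured C₃⁺ by the calibrant's C₁⁺/C₃⁺ ratio and using that as C₁⁺.

3. Add the cluster signals in nitrate-equivalent mass and calculate BC = Σ(C₁–C₂₅)/(RIE × CE), where RIE is the relative ionization efficiency and CE is the collection efficiency. Your calibration already uses the same ions, so its RIE applies.

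4. Divide by the OA measured during those same laser-on intervals. The laser-off value tends to be smaller and would push the ratio upward.

5. Use the filters for ordinary quality control. Obtain thermal-optical elemental carbon (EC) and organic carbon (OC), correct OC for adsorbed vapor with a quartz filter sampled behind Teflon, and compare BC/OA with EC/(1.8 × OC). If you have measured OA/OC, use it in place of 1.8.

A modest signal from larger clusters is normal in flaming smoke and gives you no reason to reprocess these trays. Report the ratios along with the ion range, calibration and combustion efficiencies.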